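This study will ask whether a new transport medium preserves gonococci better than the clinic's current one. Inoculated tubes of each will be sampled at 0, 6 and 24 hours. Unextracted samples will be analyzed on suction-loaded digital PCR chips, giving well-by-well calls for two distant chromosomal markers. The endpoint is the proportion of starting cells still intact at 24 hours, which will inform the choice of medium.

The endpoint will be calculated only from chips on which cells were partitioned before contact with reagents. PCR mix can itself lyse gonococci, so conventional premixing, however brisk, could register assay damage as storage damage. This need not cancel between groups, because stored cells may differ in fragility.

Samples will be diluted in fresh Graver-Wade medium to about 0.1 cells per well and loaded to partly fill the wells. Concentrated mix will follow, reaching 1x, and oil will be applied immediately. Reagent-induced lysis will then leave each cell's markers together.

Occupancy will be estimated as ln[q0/(qA × qB)], with q0 the double-negative fraction and qA and qB the negative fractions for each marker. Concentration will be occupancy times dilution factor, divided by suspension volume per well. Each tube's 24-hour concentration will be divided by its baseline, and these ratios compared between media.

Supernatants (1,000 × g, 15 minutes) will serve as controls, with excess single positives in whole suspensions flagging handling lysis. Because the size of the premixing bias is unknown, paired premixed aliquots will be reported separately.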